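# Purify two-motif fragments natively and check the weak site

When you prepare a protein fragment that has no predicted folded domain and binds through a strong anchor and a weaker second motif, denaturing purification looks harmless, but the product can bind well while competing poorly for the second site. This happens with His-TAT-NOS1AP[400–506], which anchors to nNOS through an ExF motif and inserts its C-terminal motif into the PDZ pocket. Compared with native material, a denaturing preparation competes for that pocket about thirtyfold more weakly. Yet overall binding in a no-wash pulldown is only about threefold weaker, and a version lacking the terminal motif binds equally well either way, so that binding check alone could pass a badly impaired reagent. The anchor likely masks the defect, though assay format may contribute; measuring binding and occupancy side by side under matched conditions will settle that.

The fragment probably needs local structure to position both motifs for simultaneous binding. One possibility is that this structure fails to re-form after denaturant removal; another is that the terminal motif becomes clipped, modified or buried in oligomers. The difference belongs to the whole purification protocol, since lysis and buffers can differ too.

Purify natively with lysozyme-based lysis, copying a working protocol before varying its parts. For this fragment, expect a competition constant, Kc, around 1 µM. Then measure pocket occupancy by competition fluorescence polarization. For nNOS, titrate the fragment against 1 µM fluorescein-RRRRWGDLV probe and 4 µM His-nNOS[1–155], and fit Kc using the probe's dissociation constant for that nNOS batch. Judge Kc against a native batch of the same construct in the same assay. A Kc above the fragment's overall dissociation constant does not itself diagnose damage.

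If denaturation is unavoidable, make a small native reference batch and confirm the denatured product's intact mass. To test the denaturation step itself, split a native batch, denature half and mock-treat half, then compare competition at matched soluble concentrations in the same buffer.

Don't assume that the defect carries over to other two-motif proteins, but check first, even when the linker looks flexible. Check in cells too, where denaturation promotes uptake of TAT fusions and chaperones might refold the fragment. Denaturing purification remains adequate when you need only ExF anchor binding, or no binding at all.

If your cell-free experiment depends on the weaker motif occupying its site, purify natively and accept the batch on occupancy of that site.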